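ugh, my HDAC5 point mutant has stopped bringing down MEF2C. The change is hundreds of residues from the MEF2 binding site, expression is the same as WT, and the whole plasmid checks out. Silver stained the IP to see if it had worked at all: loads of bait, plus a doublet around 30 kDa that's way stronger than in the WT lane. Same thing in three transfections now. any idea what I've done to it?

You've probably pushed it into the cytoplasm. That doublet looks very much like 14-3-3, with epsilon running just above the other isoforms. It binds HDAC5 phosphorylated at S259 and S498, favouring release from MEF2 and nuclear export, so the MEF2 site itself could be perfectly intact.

First, blot leftover IP for pan-14-3-3 and phospho-S259 or phospho-S498, normalised to bait, and stain cells for your tag beside WT. I'd expect more of both signals and a more cytoplasmic mutant. There are three plausible ways to get there:

- Most likely, the usual sites are more phosphorylated, through better access for PKD, CaMK or SIK kinases, or poorer dephosphorylation. Adding S259A/S498A to your mutant should remove most of the doublet and bring back MEF2C. This is the most informative construct to make.

- You may have weakened import or strengthened export, with phosphorylation following in the cytoplasm. Suspect this if the change lies near the C-terminal export signal, or if the double alanine version stays cytoplasmic. Try leptomycin B at 10 to 20 nM for three hours. Nuclear accumulation means import still works, while failure suggests you need an added NLS.

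- Less likely, you've created a new 14-3-3 site. The doublet would then survive S259A/S498A. Compare the two sequences in 14-3-3-Pred and mutate any new candidate serine or threonine.

For the next IP, run WT and mutant, each with and without S259A/S498A. Include phosphatase inhibitors, feed all dishes at the same time, and check that MEF2C is equal in the inputs. If the 14-3-3 blot is negative, send the doublet for mass spec from a Coomassie or MS-compatible silver gel.

If the mutant returns to the nucleus and loses 14-3-3 but still won't bind, test it against recombinant MEF2C for a conformational defect. And if you made it to study something else, such as catalysis, compare it in the double alanine background so that localisation doesn't confound the result.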